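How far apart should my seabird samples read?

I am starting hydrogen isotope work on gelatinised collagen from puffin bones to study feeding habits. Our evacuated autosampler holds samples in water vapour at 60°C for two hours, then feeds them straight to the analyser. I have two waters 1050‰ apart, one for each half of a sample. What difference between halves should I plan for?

Best answer: Plan for 60–65‰. With this online equilibration, only about 6% of bone collagen hydrogen exchanges (roughly 5–10%), and 0.06 × 1050‰ is 63‰. The familiar 17–25% comes mostly from offline methods, where re-adsorbed moisture may inflate it. Even halving that range for your gentle conditions overshoots.

Results are mixed between laboratories, so check your own puffins alongside keratin standards. For each bone, divide the difference between halves by 1050α, where α is your stated fractionation factor between exchangeable hydrogen and water. Use that measured fraction for your correction.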